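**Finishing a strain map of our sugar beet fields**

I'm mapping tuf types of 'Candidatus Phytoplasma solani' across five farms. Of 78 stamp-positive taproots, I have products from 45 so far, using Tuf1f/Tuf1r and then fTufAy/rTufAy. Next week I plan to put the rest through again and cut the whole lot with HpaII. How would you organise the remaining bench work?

**Best answer:** Switch primers for the remaining 33, and for any with feeble bands. The standard set can miss almost half of infected beets. Put the original extracts through fusAF1/tufBR1, then semi-nest with fusAF2/tufBR1. That may bring you close to full coverage, though the evidence is narrow, so tally your own recovery.

Also give every product separate HpaII (37°C) and TaiI (65°C) digests, alongside references amplified with the same primers. Without TaiI, any tuf-d on those farms will end up on your map as tuf-b.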